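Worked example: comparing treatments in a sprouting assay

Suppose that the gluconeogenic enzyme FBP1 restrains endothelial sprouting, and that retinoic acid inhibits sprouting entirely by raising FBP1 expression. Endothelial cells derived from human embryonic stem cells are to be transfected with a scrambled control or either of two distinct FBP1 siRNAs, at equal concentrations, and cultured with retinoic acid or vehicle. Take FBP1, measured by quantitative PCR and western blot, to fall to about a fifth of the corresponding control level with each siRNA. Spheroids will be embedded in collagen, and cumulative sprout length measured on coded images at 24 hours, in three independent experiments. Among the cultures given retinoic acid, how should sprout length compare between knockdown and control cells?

Let's draw the chain: retinoic acid raises FBP1, and FBP1 restrains sprouting. With no other route available, removing FBP1 should weaken the inhibition.

We should ask whether enough remains to keep the brake on. Each siRNA leaves a fifth of the corresponding control level, so a fivefold induction, for illustration, would bring knockdown cells back only to the untreated control level. Whatever the induction, our treated knockdown cells have 80% less FBP1 than treated controls. We would lose the difference only if that remainder already gave maximal inhibition, which is unlikely.

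Could the siRNAs alter sprouting through unintended targets? Two distinct sequences are unlikely to share an off-target effect strong enough to cancel or imitate this much knockdown. The scrambled control at equal concentration also accounts for most of the general effects of transfection, so this concern doesn't change our prediction.

Among cultures given retinoic acid, we therefore expect greater cumulative sprout length with either FBP1 siRNA than with the scrambled control. How closely it approaches or exceeds the vehicle control depends on the residual FBP1. Because that remainder can still be induced, treated knockdown cells may sprout somewhat less than knockdown cells given vehicle.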